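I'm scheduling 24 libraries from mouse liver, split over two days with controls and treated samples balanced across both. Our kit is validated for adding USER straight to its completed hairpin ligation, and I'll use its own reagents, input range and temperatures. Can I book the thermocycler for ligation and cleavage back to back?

Best answer: Batch effects are the obvious concern, but your balanced days keep them separate from treatment. What catches my eye is one enzyme following another in the same liquid, where leftovers can depress activity unnoticed by clean controls. Vaccine preservative carried onto an antibody assay plate similarly lowers signal relative to preservative-free standards.

That trouble requires a mixture that the second enzyme tolerates badly. In a heat-inactivated T4 DNA ligase/PEG reaction on single-stranded cDNA, Thermolabile USER II opens only about 10% of product, so that workflow needs a column first.

Your kit, however, is validated in the very mixture you will use. Book the steps consecutively, add USER directly at the stated volume, and follow the kit's incubation and subsequent cleanup as written.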